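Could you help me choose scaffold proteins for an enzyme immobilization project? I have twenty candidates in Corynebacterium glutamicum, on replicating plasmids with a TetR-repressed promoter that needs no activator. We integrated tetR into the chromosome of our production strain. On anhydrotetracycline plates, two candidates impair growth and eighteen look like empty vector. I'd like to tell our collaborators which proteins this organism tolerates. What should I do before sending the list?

Use your parental strain, which lacks the tetR cassette, to test all twenty again. Anhydrotetracycline may leave some repression in place, so apparent tolerance could just reflect low protein levels. Raising the dose or lowering TetR cannot be trusted to close that gap.

Electroporate matched DNA amounts into a single parental batch, including empty vector, one established inhibitor and a mock without DNA. In parallel, transform the production strain without inducer, where normal yields will vouch for the preparations. Plate dilutions selectively, then express colonies per microgram as a fraction of empty vector's in each host.

Look for losses beyond about a hundredfold, as tenfold alone means little. That guide comes from limited mycobacterial evidence, so calibrate it using your controls and independent repeats.

Mark any candidate that reproducibly fails either assay as inhibitory, noting those that fail only without TetR. Describe the others as tolerated at the expression achieved once their parental transformants grow normally and have sequence-verified promoters and inserts. For your finalists, also compare tagged protein levels with an inhibitor's by Western blot.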